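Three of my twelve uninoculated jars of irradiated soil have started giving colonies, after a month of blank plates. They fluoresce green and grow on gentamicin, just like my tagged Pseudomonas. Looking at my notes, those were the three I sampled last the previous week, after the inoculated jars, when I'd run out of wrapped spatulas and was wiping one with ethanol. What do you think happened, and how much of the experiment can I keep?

You almost certainly carried your tagged Pseudomonas across on the spatula. Fluorescence plus gentamicin resistance fits your strain, and the sampling order explains why it was those three. An ethanol wipe leaves cells protected in soil residue, and a few can multiply quickly in irradiated soil.

You can keep nearly everything. The month of earlier data stands, as do the nine clean controls. Exclude the three jars from that sampling onwards and report why. Replate all twelve with fresh diluent and sterile tools, including a diluent blank, to confirm that the cells are in the soil and the other nine remain clean. A PCR for the tag would settle identity if needed, since some native pseudomonads also fluoresce.

Check whether the wiped spatula also went between inoculated jars. If they all hold the same strain at high numbers, the carryover is negligible. If they hold different strains or very different doses, flag those jars and analyse the later time points with and without them, dropping any that show the wrong strain. You would only need to repeat a treatment if this leaves it without controls or enough replicates.

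Next time, sample and close the controls before opening any inoculated jar, and use one sterile spatula per jar. A box of sterile disposables makes a good reserve.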